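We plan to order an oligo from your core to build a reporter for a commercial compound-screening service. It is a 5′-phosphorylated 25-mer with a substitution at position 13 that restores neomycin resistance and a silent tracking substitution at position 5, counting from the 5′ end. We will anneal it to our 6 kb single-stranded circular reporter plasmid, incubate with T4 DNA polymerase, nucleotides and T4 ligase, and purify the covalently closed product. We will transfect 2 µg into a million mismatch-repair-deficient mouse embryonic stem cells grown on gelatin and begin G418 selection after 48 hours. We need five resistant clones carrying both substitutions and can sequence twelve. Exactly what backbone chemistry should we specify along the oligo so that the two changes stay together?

What could separate two changes that start on the same oligo? Something would have to remove or recopy one without the other, either in the tube or in the cell.

Could the polymerase do it? T4 DNA polymerase has a strong 3′ exonuclease, but twelve paired bases lie beyond position 13, and with nucleotides present, extension should dominate. Could it remove position 5 on coming around the circle? It has no 5′ exonuclease and displaces strands poorly, so it should stop at the phosphorylated end.

Would the nearby mismatch prevent ligation? Four paired bases separate it from the junction, which T4 ligase generally tolerates. Poorer sealing would mainly cost yield, because you purify the closed product.

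Might cellular nucleases trim away the tracking change? That would worry me if you were transfecting free oligo, and it might justify protecting the ends. Here the oligo has become part of a closed strand before it meets a cell, so it has no ends to protect.

What about repair of the heteroduplex? Mismatch repair is deficient in these cells. A glycosylase could still act on a susceptible mispair, such as G:T in a CpG context, but that is a sequence-dependent risk and a poor reason to modify the backbone. Otherwise, replication should copy both changes together, since they are only 13 − 5 = 8 bases apart, and G418 will select descendants of that strand.

Is sequencing twelve enough? You need 5/12, or about 42%, to carry both, and I expect most resistant clones to do so. I am confident about the chemistry, though less sure of the colony count, which depends on stable integration.

Specify ordinary DNA with phosphodiester linkages throughout, the 5′ phosphate and a free 3′ hydroxyl, with no phosphorothioates or other modifications.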